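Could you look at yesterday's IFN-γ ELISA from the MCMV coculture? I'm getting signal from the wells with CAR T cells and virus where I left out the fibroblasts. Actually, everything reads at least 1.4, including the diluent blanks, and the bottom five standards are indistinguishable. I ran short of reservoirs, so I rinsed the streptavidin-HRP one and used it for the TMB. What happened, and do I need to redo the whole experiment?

The reused reservoir is almost certainly responsible. Traces of streptavidin-HRP survive rinsing and start turning over the TMB, so every well develops colour and the low standards disappear into the background. If the TMB looked blue before you dispensed it, that settles it.

You only need to repeat the ELISA, provided you have supernatant left. Samples kept at 4°C since yesterday are fine, but freeze aliquots at -80°C if the rerun will be delayed. Don't try to rescue this plate by subtracting the blank. If no supernatant remains, you will need a new coculture.

For the rerun:

- Check that your TMB stock stays colourless in a clean well for 15 minutes. Discard it if it turns blue or you poured the leftovers back.
- Use fresh tips and a new reservoir for TMB, or pipette it from a clean disposable tube.
- Run a strip of blanks and fresh standards first if sample is scarce. Blanks should generally read below about 0.1 to 0.2.

If the blanks stay high with clean substrate, inadequate washing is the next suspect, so use five or six washes with 30-second soaks after the HRP step. Then check the conjugate dilution and make fresh blocking buffer and diluent.

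The signal without fibroblasts can't be interpreted yet, because even diluent reads 1.4. If it persists on a clean plate, glycoprotein on virions or infected-cell debris in the inoculum may be cross-linking the CAR. Compare CAR T cells alone, with virus and with a matched mock preparation, alongside untransduced or irrelevant-CAR T cells with virus. A response confined to your CAR plus virus points to antigen in the inoculum. Washing the infected fibroblasts three times before adding T cells reduces carryover, but they release new virions during coculture, so you would need surface staining and specific lysis to show that the cells themselves are recognised. If control T cells also respond, suspect nonspecific stimulation by the stock and try purified virus.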